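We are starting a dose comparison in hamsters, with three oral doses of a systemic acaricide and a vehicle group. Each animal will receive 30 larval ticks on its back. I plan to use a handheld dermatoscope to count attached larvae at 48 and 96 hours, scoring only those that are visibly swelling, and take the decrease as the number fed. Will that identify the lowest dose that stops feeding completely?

It could make an inadequate dose look perfect. A dermatoscope misses hidden feeders, and swelling larvae can die and shrivel in place, so the decrease does not count completed meals.

Cage each hamster separately over water. Collect replete larvae twice daily from infestation through day 4, or longer if feeding continues. For each dose, calculate 100 × (1 − treated mean / vehicle mean) from replete larvae per hamster. Repeat with the nymphs that emerge over about eight weeks. Show every animal's yield, since a single underdosed hamster may account for all survivors.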